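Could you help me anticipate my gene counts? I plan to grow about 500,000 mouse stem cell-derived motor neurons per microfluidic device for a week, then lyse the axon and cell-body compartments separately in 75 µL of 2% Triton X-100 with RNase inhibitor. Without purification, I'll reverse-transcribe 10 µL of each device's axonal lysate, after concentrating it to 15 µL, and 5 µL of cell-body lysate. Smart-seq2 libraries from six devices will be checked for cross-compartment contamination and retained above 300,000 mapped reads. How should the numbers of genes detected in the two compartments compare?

You should detect substantially fewer genes in axons. As rough estimates, expect 12,000 to 15,000 in cell-body libraries and around 4,000 to 6,000 in axonal ones, depending on depth and threshold. The cell-body lysate samples the transcriptome of a large population, whereas axons receive a restricted selection, rich in transcripts for translation and energy production.

Could one device supply so little RNA that the gap is mostly missed transcripts? That would require input around or below the single-cell level, roughly 10 pg, at which Smart-seq2 still detects thousands of genes. If even 1% of your neurons send axons across, you have 5,000 axons. Allowing each just a thousandth of a cell body's RNA gives several cells' worth, and you use two-thirds of it. Some rare transcripts will drop out, but the input should be adequate, and your read threshold removes failed libraries.

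The expectation therefore holds. Clean axonal libraries should show roughly a third as many genes as cell bodies, reflecting a less diverse RNA population.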